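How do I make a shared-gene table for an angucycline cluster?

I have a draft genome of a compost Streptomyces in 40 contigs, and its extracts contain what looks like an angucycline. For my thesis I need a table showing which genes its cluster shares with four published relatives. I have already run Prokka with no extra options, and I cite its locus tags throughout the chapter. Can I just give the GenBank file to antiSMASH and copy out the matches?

Give antiSMASH the unannotated nucleotide FASTA, and add your tags at the end.

Prokka predicts RNAs first and, unless told otherwise, throws out coding sequences that overlap them. A single unconvincing tRNA can cost you a whole enzyme gene, even from the opposite strand. Enabling gene finding on the GenBank file will not restore it, because antiSMASH runs that step only on records lacking gene annotations. Your table could then show a loss that never happened.

1. Run `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir compost contigs.fasta`. This is the essential change, since Prodigal now calls genes free of Prokka's filter. KnownClusterBlast will identify characterised relatives.

2. Repeat this with the four relatives' DNA where you can get it, as deposited annotations may omit genes too. Retain their curated names and functions.

3. Fill in the table using protein similarity and gene order. Map your Prokka tags on by coordinates and strand, and flag anything that only one method called.

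4. Test every empty cell with tblastn and examine the stretch between the expected neighbours. Be wary of a gene-length gap holding nothing but a tRNA. Prokka's log reports excluded coding sequences, or you can rerun it with `--cdsrnaolap` to see whether the gene reappears.

5. Judge any clash. A complete reading frame with close homologues at the same position favours the gene. Doubt the tRNA if it is antisense inside that frame, has mismatched stems, and has more canonical counterparts elsewhere in the genome.

6. Label each gene present, present with an annotation conflict, disrupted, absent, or unresolved. The last applies when a contig stops short of the expected position.

The evidence shows that this can happen, but not how often. In your chapter, also avoid claiming that a recovered frame proves the enzyme active or the tRNA false.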